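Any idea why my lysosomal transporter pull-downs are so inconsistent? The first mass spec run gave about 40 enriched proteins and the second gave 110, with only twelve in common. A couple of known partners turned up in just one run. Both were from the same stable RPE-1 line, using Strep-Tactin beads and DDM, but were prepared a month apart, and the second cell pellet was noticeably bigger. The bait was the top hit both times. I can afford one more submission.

My best bet is that the bigger pellet changed your detergent-to-protein ratio. With less DDM per milligram, solubilisation is less complete and lysosomal neighbours come along in membrane fragments, while a higher ratio can strip off real partners. Recovering the bait both times doesn't rule out either effect.

The next suspect is sampling noise, especially if each run had only one bait sample and one control, because weak hits drift across the cutoff. Third is culture state, since RPE-1 cells become quiescent at confluence, and both density and feeding alter lysosomes.

Before spending anything, search both raw datasets together and compare intensities relative to the bait. If the missing partners are present just below threshold, the problem is largely statistical. If run two has many more unrelated membrane proteins, suspect solubilisation.

For the last submission, I'd do the following.

1. Run a pilot by western, solubilising at 1, 2.5 and 5 mg/ml protein in 1% DDM. Blot for the bait, a known partner and an unrelated lysosomal protein such as LAMP1, then choose the condition that keeps the partner and loses the bystander.

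2. Grow four independent bait cultures and four controls, ideally expressing an unrelated Strep-tagged lysosomal protein, although parental cells will do. Harvest at about 80% confluence, at a fixed time after feeding, and snap-freeze.

3. Process them together, measuring protein before adding detergent and matching both concentration and volume. Solubilise for 45 minutes at 4 °C and clear at 100,000 g for 30 minutes.

4. Add avidin to block endogenous biotinylated proteins, keep bead volume and wash times identical, and include about 0.03% DDM in the washes.

5. Check a tenth of each eluate by western before submitting, and ask for label-free quantification, preferably by DIA.

If no DDM condition holds the partners, try LMNG with cholesteryl hemisuccinate, or digitonin. If the budget limits sample numbers, three bait samples and three controls will still tell you far more than another single comparison.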